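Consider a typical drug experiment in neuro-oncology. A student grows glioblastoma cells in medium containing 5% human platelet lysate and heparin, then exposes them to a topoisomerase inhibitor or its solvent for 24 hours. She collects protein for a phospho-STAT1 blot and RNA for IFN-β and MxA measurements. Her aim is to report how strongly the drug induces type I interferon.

A solvent control cannot reveal stimulation caused by the medium it shares. Platelet lysate can induce interferon signalling, and halving its concentration does not reliably stop this. The raised baseline makes drug responses look smaller.

The student should adapt cells to heparin-free 10% fetal bovine serum (FBS), trying two or three passages first. Since few lines have been examined, she should compare untreated lysate, FBS, and FBS plus heparin cultures, normalising all to the FBS vehicle. Unless both media behave alike, she should dose in FBS once its baseline is low, stable and inducible.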